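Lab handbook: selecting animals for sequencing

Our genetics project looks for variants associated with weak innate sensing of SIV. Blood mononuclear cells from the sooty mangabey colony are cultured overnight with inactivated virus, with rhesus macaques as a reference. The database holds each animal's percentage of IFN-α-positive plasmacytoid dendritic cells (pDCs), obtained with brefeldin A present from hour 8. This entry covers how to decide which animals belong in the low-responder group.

The natural first move is to sort the database and take the lowest scores. That may select animals whose response merely ends early, since mangabey IFN-α surges by hour 2 and can be largely secreted before hour 8.

1. Retest candidates and macaque references with 10 µg/mL brefeldin A added 2 hours after virus, harvesting at 18 hours. This matters most, because it traps the early output.
2. Start every retest immediately after bleeding, because a few hours' delay may make a good responder look poor.
3. Include unstimulated, microvesicle and 10 µM CL097 wells to establish background and confirm that the pDCs can respond.
4. Measure mRNA in unblocked cultures at 2, 4, 8 and 18 hours to separate strength from duration. Divide reference-normalized stimulated expression by the unstimulated value.
5. Try 2-, 4- and 8-hour blocks on a single draw, because the size of the timing effect is poorly documented.
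6. Assign an animal to the low group only if early mRNA and early-block staining are both weak. Otherwise, the sequencing may pursue the wrong trait.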